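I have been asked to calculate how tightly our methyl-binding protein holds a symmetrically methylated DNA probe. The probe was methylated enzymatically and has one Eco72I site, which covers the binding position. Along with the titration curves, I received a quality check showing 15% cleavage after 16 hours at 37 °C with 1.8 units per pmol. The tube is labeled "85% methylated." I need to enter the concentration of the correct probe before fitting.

Eco72I cuts only roughly half of hemimethylated DNA under these conditions, whichever strand is methylated, so my intact band may include unfinished probe. With cut fraction C and hemimethylated cleavage h, incomplete methylation lies between C and C/h. My probe could therefore be about 70% to 85% fully methylated. Since one half is only a rough estimate, I will measure h by digesting synthetic unmethylated, top-methylated, bottom-methylated and fully methylated probes alongside it. Then I will fit at both limits, and remake the probe if the affinity shifts enough to matter.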